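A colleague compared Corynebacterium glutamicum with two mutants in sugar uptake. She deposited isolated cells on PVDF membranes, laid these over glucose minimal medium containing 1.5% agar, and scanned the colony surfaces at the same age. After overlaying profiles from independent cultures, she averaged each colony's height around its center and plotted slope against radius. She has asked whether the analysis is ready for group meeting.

A hasty review would wrongly send her off to rebuild her strains. Flagellated E. coli can move on a membrane even over hard agar, producing irregular colonies, which is why its shape assays call for a ΔfliC parent lacking flagellin. Her organism, however, is C. glutamicum, which has no flagella and is nonmotile. That source of asymmetry is absent, and there is no flagellin gene to remove. She should keep her strains, use the radial averages, and present the slopes against those of her existing parent as planned.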